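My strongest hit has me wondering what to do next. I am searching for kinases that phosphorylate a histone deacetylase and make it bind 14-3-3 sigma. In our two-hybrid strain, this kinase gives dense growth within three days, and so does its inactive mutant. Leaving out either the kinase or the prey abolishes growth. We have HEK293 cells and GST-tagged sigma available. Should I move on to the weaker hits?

Keep this hit, mark its mechanism undetermined, and test it in HEK293 cells. The kinase might join deacetylase to sigma physically, producing enough growth to disguise an effect of phosphorylation.

Cotransfect the deacetylase with active kinase, inactive kinase or empty plasmid, checking for even expression. After immunoprecipitation, normalize its phosphostain signal to its protein amount. In parallel, measure how much of the input your GST-sigma pulls down. If the active enzyme consistently increases both readouts over both controls, you have a phosphorylation candidate, however well the mutant grew.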